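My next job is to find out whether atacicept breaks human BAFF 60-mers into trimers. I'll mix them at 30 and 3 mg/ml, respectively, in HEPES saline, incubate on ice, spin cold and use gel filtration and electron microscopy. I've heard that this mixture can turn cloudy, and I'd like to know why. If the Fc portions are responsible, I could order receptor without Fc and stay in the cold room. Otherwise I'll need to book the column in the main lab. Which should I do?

Cold is the trigger, but the molecular reason is unknown, so I have no grounds for counting on Fc removal. What is known is enough to decide, because the precipitate dissolves at room temperature and intact, coated particles can be recovered from it. If I analyzed only the cold supernatant, I'd find little or no 60-mer and might wrongly report that it had fallen apart. I'll book the main lab, redissolve the pellet in room-temperature buffer, run the column there and judge disassembly from micrographs of that material beside untreated BAFF.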